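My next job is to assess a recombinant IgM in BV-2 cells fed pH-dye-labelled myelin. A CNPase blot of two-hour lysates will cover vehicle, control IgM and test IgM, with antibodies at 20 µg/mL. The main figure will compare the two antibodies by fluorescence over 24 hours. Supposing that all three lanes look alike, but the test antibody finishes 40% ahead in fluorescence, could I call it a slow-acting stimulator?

That reading would borrow the control's good behaviour from one measurement and apply it to another. A comparator shown to be neutral early, by one method, may be far from neutral later, by a different one. And when two curves part, the lower may be falling behind normal just as easily as the upper is pulling ahead.

Control IgM can behave in precisely this way, matching or exceeding vehicle in two-hour lysates while suppressing later fluorescence. My blot would therefore offer no reassurance. A drop of about 30% in the control wells would supply the whole 40% lead with an inactive antibody. Real stimulation can also take over ten hours to emerge in BV-2 cells, so the delay wouldn't tell me which I had.

I can't treat the isotype as basal uptake, so vehicle belongs in the imaging experiment too. I'll put it on each plate with cells and myelin, match the buffers, remove preservatives, and scan every two hours. From the background-subtracted curve areas in at least three independent experiments, I'll get log-based intervals for test/vehicle, control/vehicle and test/control, keeping these apart from the blot's ratios. I'll write "stimulator" only if the test/vehicle interval stays above 1, and add "specific" only if test/control does likewise.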